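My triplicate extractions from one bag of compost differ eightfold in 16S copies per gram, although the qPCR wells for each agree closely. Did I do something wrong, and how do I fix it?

You probably did nothing wrong. Compost is very patchy, and one 250 mg scoop may be mostly wood chip while the next is a crumb packed with bacteria. Still, eightfold is more than you should settle for. The agreeing wells show that the qPCR is repeatable, so the likely causes are subsampling, uneven inhibition and uneven DNA recovery, in that order.

Check the extracts you have first. Run each at 1:10 and 1:100, and measure the DNA by Qubit. A tenfold dilution should add about 3.3 cycles. If the shift is clearly smaller, or the corrected copy numbers converge on dilution, humic inhibitors are responsible. Use a dilution where the response is linear, add BSA at about 0.4 µg/µL, or clean up the extracts. If they dilute properly and copies track DNA yield, the difference arose during sampling or extraction.

For the next attempt, combine about ten scoops from throughout the bag into 50 to 100 g, chop the coarse pieces and mix well. Grind 10 to 20 g in liquid nitrogen, or freeze dry and mill it, then weigh your replicates from that powder. If you can't grind it, sieve to 2 or 4 mm and report results for that fraction. Use only 100 to 150 mg per tube, since compost soaks up lysis buffer and can overload the inhibitor removal step. Beat all tubes identically, transfer the same supernatant volume, and correct for any left behind. Dry a separate portion at 105 °C so you can report copies per gram of dry weight.

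Adding an equal amount of a foreign DNA spike to each tube before lysis, measured with its own assay, will separate the remaining causes. Steady spike recovery with variable 16S points to the material or lysis, while variable recovery points to purification losses.

Agreement within about twofold is a reasonable target. If you can't get there, use a kit that takes several grams, or pool three extractions per replicate.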